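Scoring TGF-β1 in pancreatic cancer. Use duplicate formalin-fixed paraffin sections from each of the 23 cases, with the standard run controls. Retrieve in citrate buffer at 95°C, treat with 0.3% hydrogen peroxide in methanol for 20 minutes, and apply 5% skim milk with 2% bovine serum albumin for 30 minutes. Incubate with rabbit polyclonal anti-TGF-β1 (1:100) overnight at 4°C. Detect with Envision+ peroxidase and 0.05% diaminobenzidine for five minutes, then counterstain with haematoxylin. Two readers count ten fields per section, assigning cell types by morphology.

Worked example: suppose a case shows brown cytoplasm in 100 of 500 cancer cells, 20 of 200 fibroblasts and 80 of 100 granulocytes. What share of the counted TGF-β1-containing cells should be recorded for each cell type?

The granulocytes make me pause, because 80% of them are brown and they carry their own peroxidase, which can oxidise diaminobenzidine without any antibody. If that explained all their staining, their share would fall to zero and the cancer cell share would rise to about 83%. But these cells have been through formalin, paraffin processing, retrieval at 95°C and then 20 minutes of peroxide in methanol. Together, those steps normally leave very little activity. Enough surviving enzyme to colour most granulocytes would also be conspicuous wherever they occur in a routine negative control, so I think this is an unlikely explanation.

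Could they be binding the rabbit antibody or detection reagent nonspecifically instead? Fc receptors retain little binding activity after this processing, the sections are protein-blocked, and Envision+ avoids endogenous biotin. A polyclonal antibody can cross-react, and omitting the primary would not reveal that, but nothing here points to it. Granulocytes do contain TGF-β1, so their staining is biologically reasonable. A little background would also leave the picture intact: ten false positives among the 80 would only lower their share from 40% to about 37%.

That leaves the arithmetic. The question asks how the positive cells are divided among the types, so my denominator is 100 plus 20 plus 80, or 200 stained cells. The proportions staining within each type, which are 20% of cancer cells, 10% of fibroblasts and 80% of granulocytes, are a separate measure.

With the run controls behaving normally, I would record cancer cells as 50%, fibroblasts as 10% and granulocytes as 40% of the counted TGF-β1-containing cells.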